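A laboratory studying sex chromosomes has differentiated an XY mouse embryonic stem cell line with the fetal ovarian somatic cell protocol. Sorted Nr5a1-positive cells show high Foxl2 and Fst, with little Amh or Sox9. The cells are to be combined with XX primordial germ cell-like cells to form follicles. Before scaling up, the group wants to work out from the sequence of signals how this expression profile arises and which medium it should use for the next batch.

The profile follows from two things that the culture must do, which are to make gonadal cells and to settle their sex.

First, 42 hours of induction produces epiblast-like cells that can respond to mesodermal signals. Later steps use supplemented Glasgow's medium with KnockOut Serum Replacement.

Second, aggregation on day 0 with 14 μM CHIR99021, 1 ng/mL BMP4 and 50 ng/mL EGF starts mesoderm formation. This WNT stimulation drives the later appearance of Nr5a1.

Third, the day 2 medium steers the mesoderm toward the gonad. It contains 3 μM retinoic acid, 30 ng/mL Sonic hedgehog, 1 μM PD0325901, 1 ng/mL BMP4 and 50 ng/mL EGF.

Fourth, changing to 20 ng/mL BMP4 and 2 ng/mL FGF9 on day 4 continues gonadal induction. WNT signaling favors ovarian fate, and nothing has been added to block it. The cells therefore express Foxl2 and little Amh, even with a Y chromosome. A lasting effect of CHIR99021 may contribute, although that is unproven.

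This outcome is a problem when the intended product is a Sertoli-like cell. In that case, one adds 20 μM IWR1 to the day 4 medium and harvests around day 8.

Here the cells are meant to form follicles, which requires granulosa-like support. High Foxl2 and Fst with low Sox9 is the desired profile, and WNT inhibition would push the cells away from it. The next batch should therefore follow the four steps above without modification.

Fifth, the group should sort Nr5a1-positive cells at its usual harvest time, confirm Foxl2 expression and aggregate them with the germ cells under its standard ovarian culture conditions.

Finally, it should look for oocytes enclosed by FOXL2-positive cells. Markers alone cannot show how well this particular line supports follicles, so aggregates made with XX somatic cells provide a useful reference.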